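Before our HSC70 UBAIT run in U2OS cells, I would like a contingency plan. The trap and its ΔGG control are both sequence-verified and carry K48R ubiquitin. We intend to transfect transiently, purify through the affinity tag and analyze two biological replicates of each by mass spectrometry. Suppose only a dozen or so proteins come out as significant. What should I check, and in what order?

A very short HSC70 list in U2OS cells is expected when the fusion contains wild-type ubiquitin, and the fix then is to rebuild with K48R. Your sequencing shows that both plasmids already have that substitution. This design can yield hundreds of partners or more, so a poor return calls for ordinary troubleshooting.

1. Begin with expression. Check transfection efficiency and cell health, then blot the lysates for the tag. You want full-length bait at similar levels in the trap and control cultures. If it is weak, improve delivery before changing anything downstream.

2. Examine conjugation on the same blot. The active trap should show a ladder of larger species that is much reduced in the ΔGG lane. If it does not, check for swapped samples, review the harvest time, and lyse quickly with fresh protease and deubiquitinase inhibitors.

3. Follow the bait through the purification. Run equivalent portions of input, unbound material, washes and eluate. Bait in the unbound fraction points to a binding or capacity problem, while bait left on the beads points to incomplete elution.

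4. Probe the eluates for a known HSC70 partner. If it is equally strong in the control, review the washes, which should remove noncovalently bound proteins.

5. Inspect the mass spectrometry data. Look at bait peptide coverage, digestion efficiency and total identifications in each sample, and ask the facility about its quality control run.

6. Review replication and analysis. Two replicates give little statistical power, so real partners can be enriched yet miss the threshold. Check agreement between replicates, sample labels and the treatment of proteins missing from the controls. Use at least three independent cultures per construct, and four if you can.

Go ahead with your present plasmids, add the extra replicates now, and save a portion of every purification fraction so that you can trace any loss.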